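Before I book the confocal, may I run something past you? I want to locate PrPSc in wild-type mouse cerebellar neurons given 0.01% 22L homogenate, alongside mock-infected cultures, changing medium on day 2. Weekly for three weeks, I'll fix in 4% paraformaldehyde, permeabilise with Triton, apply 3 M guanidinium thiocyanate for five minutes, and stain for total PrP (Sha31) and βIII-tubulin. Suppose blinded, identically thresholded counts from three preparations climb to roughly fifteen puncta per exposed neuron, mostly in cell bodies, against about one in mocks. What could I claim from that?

My first thought is that Sha31 also sees normal PrP, so I want to know whether the processing could create puncta. Paraformaldehyde leaves some GPI-anchored protein mobile enough for antibodies to cluster it, Triton extracts membranes unevenly, and guanidinium denatures normal PrP as well as exposing buried PrPSc epitopes. But the mocks undergo all of this and give one punctum. Infection would have to increase normal PrP clustering about fifteenfold, which is much less likely than aggregates being unmasked. Guanidinium might also weaken the tubulin stain, but fixation generally preserves enough to outline neurons.

Next I think about the homogenate, which contains PrPSc itself, and the coated surface, which can retain it through a medium change. Leftover inoculum could account for some early puncta and supply some later uptake. Yet the free supply is removed on day 2, while cells degrade what they take up, so a sustained climb over three weeks fits propagation better. Material on the coverslip or in adjacent glia could overlap a neuron, but confocal sections through cell bodies should largely separate it.

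So I would claim that 22L-exposed neurons progressively accumulate PrP deposits consistent with PrPSc, reaching about fifteen puncta per neuron, with the detectable deposits mainly in cell bodies. That supports an established infection, and I would book the confocal. I would not assign an organelle or call every punctum newly made. Omitting guanidinium from some coverslips would strengthen the identification, and exposed PrP-null neurons would measure the inoculum's share if I wanted that further claim.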